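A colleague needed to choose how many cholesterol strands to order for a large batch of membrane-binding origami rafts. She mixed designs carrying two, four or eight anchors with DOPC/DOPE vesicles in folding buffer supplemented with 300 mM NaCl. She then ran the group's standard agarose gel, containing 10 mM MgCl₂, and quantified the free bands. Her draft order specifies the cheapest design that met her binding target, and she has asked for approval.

The order should wait, because these data could favor a raft with too few anchors. Magnesium can attach DNA to these lipids without any cholesterol. Her extra NaCl does not exclude this, since sodium spreads out after loading and the gel's magnesium could restore adsorption.

She should repeat the comparison with no magnesium at any stage. Five 400 µL washes on a prerinsed 100 kDa filter will move each design into 50 mM HEPES, 500 mM NaCl, pH 7.6, where concentrated sodium can preserve folding. After checking the rafts by microscopy, she should titrate them with 0–500 µM lipid prepared in matching buffer. Both the 1.5% gel and the tank need plain 0.5× TAE, cooled in ice water during a 90-minute run at about 65 V.

She can then rank designs by bound fraction, which is one minus the ratio of free-band intensities with and without lipid. This approach has had mixed success elsewhere, so approval should depend on a zero-anchor raft remaining unshifted at the top concentration and anchored rafts showing defined, progressively shifting bands.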